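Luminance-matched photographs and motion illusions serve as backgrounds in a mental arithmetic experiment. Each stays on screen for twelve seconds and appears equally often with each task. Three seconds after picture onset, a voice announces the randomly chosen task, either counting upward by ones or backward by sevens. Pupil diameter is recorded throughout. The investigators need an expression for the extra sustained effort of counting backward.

Pupil responses can become image-specific about 350-500 ms after onset, so late windows lose information when image categories are being compared.

Write baseline-corrected diameter as D(t) = L(t) + S(t) + E(t), representing light, image and effort. Here both tasks share the same images, and the task is unknown until three seconds. Averaged over trials, L and S therefore cancel, leaving ΔD(t) = ΔE(t), which is zero before the announcement.

The usual late window is thus appropriate. Average D over a prespecified interval, such as 5-12 seconds, and subtract easy from hard within each participant.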